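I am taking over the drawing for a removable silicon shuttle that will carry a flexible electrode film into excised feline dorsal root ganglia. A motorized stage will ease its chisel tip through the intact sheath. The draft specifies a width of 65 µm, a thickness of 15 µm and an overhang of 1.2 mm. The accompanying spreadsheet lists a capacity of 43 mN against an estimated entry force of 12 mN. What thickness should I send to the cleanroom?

I should first find out what the 43 mN assumes. A shuttle is a slender column, just as a recording probe is, so its buckling load is P = π²EI/(KL)². I have E = 169 GPa and L = 1.2 mm, and I get the second moment of area from wt³/12, cubing the thin dimension. The spreadsheet's answer comes out when K = 0.7, meaning a clamped base and a pinned tip.

I cannot rely on that result for this tissue. Thin chisel-tipped shuttles often buckle or snap on the sheath even with a three- to fivefold pinned-tip margin. Perhaps the tip skids or the ganglion shifts, or perhaps some attempts meet tougher spots. More stiffness helps in either case.

So I will start from a free tip, with K = 2. That divides the capacity by about eight, leaving a little over 5 mN. Merely getting back to 43 mN would take twice the thickness.

Next I need the entry force, F. Shanks of this width and 15–50 µm thick take roughly 10–30 mN, and thickening mine will push it upward. I will pencil in 30 mN, then measure F using a shuttle too stiff to buckle, with the film attached.

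My target is P = 3F, or 90 mN for now. Rearranging for K = 2 gives t³ = 48PL²/(π²Ew), so t is about 39 µm. If the team finds that too bulky, I will propose a diamond T-section.

Should anyone want a thinner shuttle, I will film about ten insertions into fresh ganglia at realistic angles while logging force. If it bows far short of the pinned prediction, I stay with K = 2. If it bows close to the prediction, I measure F again with a stiffer one and resize. If all ten enter, I confirm with other animals' ganglia before adopting it.

I will redraw the shuttle at 40 µm and release it once the measured F is 30 mN or less.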